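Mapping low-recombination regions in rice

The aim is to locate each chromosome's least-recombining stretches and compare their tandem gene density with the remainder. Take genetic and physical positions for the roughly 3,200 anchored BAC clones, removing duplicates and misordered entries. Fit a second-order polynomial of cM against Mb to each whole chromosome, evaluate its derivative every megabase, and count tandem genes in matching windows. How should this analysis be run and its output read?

Let's follow a rice chromosome through meiosis. Its arms cross over readily, while the heterochromatin around its centromere rarely does. The genetic map preserves that history, so cM against Mb climbs, flattens and climbs again. We are looking for that internal plateau.

Now we differentiate our quadratic and get a straight line. Its minimum must fall at one end of the chromosome, wherever the true plateau lies. For a central centromere, we get an almost constant rate, and for an off-centre one, a tilt towards one tip. Could the approximation still be adequate? It would need recombination to change steadily in one direction, whereas rice typically has a trough several megabases wide between active arms. Even a high R-squared would not reassure us, since cumulative map distance always rises.

As written, then, we would label chromosome ends as least recombining and compare tandem genes in the wrong windows. We should instead fit a monotone spline or local slopes over roughly 3–5 Mb, which our average of about 270 clones per chromosome should support. We keep distinct clones sharing a cM position, since they define the plateaus, and check the troughs against known centromeres. Then we compare tandem genes inside and outside them, both per megabase and as a fraction of all genes, because pericentromeres are gene-poor.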